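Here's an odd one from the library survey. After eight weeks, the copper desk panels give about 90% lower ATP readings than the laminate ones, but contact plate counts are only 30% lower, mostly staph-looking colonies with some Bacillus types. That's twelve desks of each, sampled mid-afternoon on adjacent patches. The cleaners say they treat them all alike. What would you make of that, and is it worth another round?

The two methods may be pulling in opposite directions. Copper picked up on the swab can inhibit luciferase, exaggerating the ATP difference. Contact plates can make copper look less effective than swab cultures do, probably because injured cells recover on agar but die during swabbing and vortexing. It's worth another round, but check the ATP first.

Swab freshly cleaned, rinsed and dried patches of copper and laminate, ideally on the aged desks, then add the same small dose of ATP standard to each swab and to unused ones. Three to five of each will do. Subtract readings from matching unspiked swabs. If only the copper swabs read low, you have interference. If both surfaces do, suspect cleaning product residue. If neither does, dry some standard onto each surface to see whether it is lost there. Should copper fail either test, use culture as your main measure.

The difference could also be real, since desk ATP comes largely from skin, food and drink, and often tracks colony counts poorly. The copper desks may be used less, or shed grime more easily. Meanwhile, a modest drop in counts is plausible: mid-afternoon samples include staphylococci deposited too recently to have been killed, and Bacillus spores survive copper well. With twelve desks each, though, 30% could be noise, so put a confidence interval on the log counts before calling it a reduction.

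Next time, sample the same desks at closing and again before opening, on fresh patches, with cleaning held off overnight. Do that on three days, note occupancy, use plates containing a neutraliser suited to copper and the cleaning product, and tally the two colony types separately. Injury may matter less with spores and fresh deposits, so check by swabbing equal adjacent areas and culturing all the liquid. Plates outcounting swabs by much more on copper than on laminate would support it. Report each method's reduction separately.

A bigger overnight fall in staph types on copper would suggest that it works but daytime recontamination masks it. If it does no better than laminate by either method, look for a film of polish or grime, or a factory lacquer. Ask to see the cleaners' product too, since identical treatment can still leave a coating that blocks copper's effect.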